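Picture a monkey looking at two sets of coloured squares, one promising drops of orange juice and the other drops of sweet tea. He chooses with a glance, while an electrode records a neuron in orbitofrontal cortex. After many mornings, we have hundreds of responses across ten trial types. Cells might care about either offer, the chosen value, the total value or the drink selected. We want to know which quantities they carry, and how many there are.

Decide how many variables are encoded separately from which ones fit best. For the number, use prior evidence or regression, adding variables while each explains at least another 5% of responses.

Now for their identities. Average responses by trial type, and pool sessions only when trial types match and relative values are similar. Split bimodal groups and discard outliers. Centre every response and candidate, then scale each to unit length. Look at the dot products between candidates, because those are their correlations. Since cells can encode with either sign, add every response's mirror image.

Next, run spherical k-means with both odd and even cluster counts, and call each partition U. Check that the data cluster more than category-free simulations do, or you cannot speak of cell classes. For every candidate subset, send each response to its nearest signed variable by cosine similarity. Call that V.

Score the match with adjusted mutual information: AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]). Here MI is mutual information, E[MI] is what chance would give, and H is entropy. Average over pools, weighting by size. Examine the entire grid of cluster and variable counts and jackknife it, having decided beforehand how to handle two-cluster solutions, which mirroring alone can produce.

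Why not just take the summit of that grid? Correlated variables sit close together on the sphere. The monkey's taste shifts between mornings, smearing their clusters. Neighbours probably merge, and after chance correction a real variable can lower your score. With such recordings, expect something like two variables at the summit where regression would support four.

That ratio has slender support, so simulate known variables with your own correlations, noise and session variability, and see what comes back. Finally, report the best subset at each size and the variables that recur across pools.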